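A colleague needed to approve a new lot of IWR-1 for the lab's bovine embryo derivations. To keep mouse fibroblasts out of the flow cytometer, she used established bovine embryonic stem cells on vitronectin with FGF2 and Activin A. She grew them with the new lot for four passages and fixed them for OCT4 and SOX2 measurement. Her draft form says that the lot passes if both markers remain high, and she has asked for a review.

High marker readings arise when WNT is blocked or when little is present. Feeders apparently supply WNT, making IWR-1 necessary, but her feeder-free cells may stay positive for at least four passages regardless. An inactive lot could pass.

She should retest the requirement in this setting, comparing no additions, 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, and both over four to five passages, alongside withdrawal on feeders. Approval should require protection against CHIR99021-induced loss. Because labs disagree about feeder-free dependence, she must check her no-addition sample too.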